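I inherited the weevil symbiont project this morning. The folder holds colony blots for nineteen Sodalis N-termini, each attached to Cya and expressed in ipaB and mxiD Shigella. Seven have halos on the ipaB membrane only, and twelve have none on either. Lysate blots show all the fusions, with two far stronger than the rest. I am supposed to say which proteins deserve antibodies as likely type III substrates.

Choosing just the seven would treat twelve open questions as rejections. Colonies can miss secretion even when the protein is plainly made, so I need broth cultures of all twelve in both backgrounds.

I will harvest in exponential phase, concentrate the medium roughly 25-fold relative to the cells, and probe both fractions for Cya. For every construct, I also want cAMP receptor protein confined to the cells and IpaD present in the ipaB medium. Otherwise, lysis or a failed secretion system could fool me.

Those two abundant fusions worry me. Either might leave a faint band in concentrated medium without carrying a signal. What I need is the proportion exported, (S/c)/(S/c + P). S and P are unsaturated medium and cell intensities, and c is how many times more culture the medium lane represents. Lacking an established cutoff, I will load known positive and negative fusions for comparison.

A clear proportion exported by ipaB alone earns a place on the shortlist. A trace beside a huge cell band does not. Release by mxiD or a failed control leaves me undecided.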